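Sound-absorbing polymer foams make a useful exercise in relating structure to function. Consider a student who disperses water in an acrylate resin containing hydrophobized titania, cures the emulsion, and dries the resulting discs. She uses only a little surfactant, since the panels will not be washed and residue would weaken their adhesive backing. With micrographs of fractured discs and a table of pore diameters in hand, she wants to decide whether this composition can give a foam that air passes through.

A quick verdict would attribute any sealed pores to the composition, although the same ingredients can give different structures depending on their sequence. Surfactant present from the outset can keep the particles from stabilizing the droplets. When it is withheld until the emulsion is complete, a small amount may leave the particle-coated walls unbroken.

The student should try the interval between these extremes. She first disperses particles and initiator in the resin and incorporates two of three equal water portions. Next she adds the surfactant, diluted one to one by mass with monomer set aside from the recipe. Only then does she incorporate the final water and cure. She emulsifies by shaking in short bursts, because centrifugal mixers that serve well for surfactant emulsions can fail with particles.

The proposed explanation, still unproven, is that the particles occupy the existing interface while the last water creates more for the surfactant. Laboratories have not all seen the same benefit, and titania may behave differently from the hydroxyapatite for which the procedure was devised. She should hold the dose constant, try all three addition points, and count windows between pores before judging the composition.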